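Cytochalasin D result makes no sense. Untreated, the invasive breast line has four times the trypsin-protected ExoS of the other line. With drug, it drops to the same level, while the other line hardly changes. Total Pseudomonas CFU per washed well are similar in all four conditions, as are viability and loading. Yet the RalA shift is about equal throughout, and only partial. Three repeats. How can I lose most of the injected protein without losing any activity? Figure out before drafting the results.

The ExoS you lost was probably never injected from the surface. Trypsin also spares protein contained in or secreted by internalized bacteria, and cytochalasin D blocks their uptake. Total CFU counts attached and internalized bacteria together, so it would miss this. Both lines may therefore receive similar cytosolic ExoS, as RalA suggests, with one simply engulfing more Pseudomonas, even though it is mainly extracellular.

I'd test these explanations in order, using all four conditions:

1. The extra ExoS comes from internalized bacteria. Infect chamber slides as for the blot, adding a time point before cells round up. Stain external bacteria, then fix, permeabilize and stain all bacteria in a second color. Count internal and external bacteria per cell in about 150 cells per condition across repeats. Expect high internal counts only in the untreated invasive line. Meanwhile, reprobe your existing blots for a bacterial cytoplasmic protein such as RpoA, which should track the excess. You can also measure intracellular CFU after about an hour in 200 µg/ml gentamicin or amikacin, confirming that this kills your strain.
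2. The extra ExoS was secreted and then endocytosed. Cytochalasin also blocks macropinocytosis, and ExoS trapped in vesicles can't reach RalA. Suspect this if bacterial markers stay flat. A popB mutant, which secretes but can't translocate, should still show the drug-sensitive signal, although that alone won't distinguish this from bacterial uptake. Recount uptake for the mutant, since delivered ExoS itself alters it.
3. The ExoS is cytosolic, but the RalA assay has plateaued. A partial shift argues against this, unless only some RalA or some cells are accessible. Halve and quarter the MOI and sample earlier to check that the shift follows dose.

Counts can't show how much ExoS remains inside bacteria, so also measure cytosolic ExoS. After trypsin, quench and wash, permeabilize with about 0.02% digitonin for 10 minutes on ice, spin, and blot supernatant and pellet. GAPDH should be released while the bacterial marker stays in the pellet. Equal soluble ExoS, with the excess in the pellet, supports the first two explanations. ExoS also associates with host membranes, so follow with a Triton extraction, which releases that pool while largely sparing bacteria. Either extract can include ExoS secreted by internalized bacteria.

For now, write that cytochalasin reduced trypsin-protected ExoS without changing RalA modification, and hold off on claiming fourfold greater translocation. If the band follows internal counts, report greater cell-associated ExoS accompanying greater internalization, which doesn't exclude an additional difference in injection.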